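TEV protease is used to cut engineered proteins at a chosen site. Test-tube rules permit methionine just after the cut, yet inside cells that substitution can nearly abolish cleavage, probably because an adjacent folded domain already limits access.

Chemists locate a ring on a molecular thread by an upfield NMR shift. Tether a porphyrin to the ring and the signal moves downfield, probably through folding, so successful movement resembles failure. Each rule silently assumes the setting where it was learned.

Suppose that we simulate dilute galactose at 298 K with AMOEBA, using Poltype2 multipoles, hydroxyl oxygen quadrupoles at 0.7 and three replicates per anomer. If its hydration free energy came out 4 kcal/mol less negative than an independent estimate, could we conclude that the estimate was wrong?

One setting comes from a different class of molecule, and such settings impose that class's behavior. Like the test-tube rules and the plain ring's shift, 0.7 belongs to simpler cases: small alcohols. It weakens hydrogen bonding at every hydroxyl, so we might reject a sound estimate.

For dilute glucose, keep full oxygen quadrupoles, because scaling to 0.6–0.7 leaves hydration 4–6 kcal/mol short of the customary, uncertain reference. Galactose is untested, so check it:

1. Recover the full values by dividing every component of the scaled quadrupoles by 0.7.
2. Run both versions in triplicate.
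3. Choose using further independent data, such as dilute diffusion, before judging the estimate.
4. Revalidate above 0.5 mol/kg, since full quadrupoles worsen diffusion in concentrated glucose.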